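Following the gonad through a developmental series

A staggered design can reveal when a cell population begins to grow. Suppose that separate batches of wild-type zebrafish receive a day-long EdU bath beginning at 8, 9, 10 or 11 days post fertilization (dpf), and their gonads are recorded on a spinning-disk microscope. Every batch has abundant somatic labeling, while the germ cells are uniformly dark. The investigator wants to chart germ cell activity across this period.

These images do not demonstrate a dormant period. At about 8–13 dpf, EdU baths can miss germ cells that are actively multiplying, and additional time points simply repeat the failure. Somatic signal offers no assurance about the germline. Poor incorporation is suspected but unproven.

Build the series on phospho-histone H3 (pHH3), which cells produce themselves. Although a mitotic marker might seem too rare to count, amplification and nucleus-wide scoring can reveal it in around half of normal germ cells at 10 dpf. Steps 5 and 7 therefore matter most.

1. Fix carefully staged larvae overnight at 4°C in 4% paraformaldehyde. Hold them in methanol at −20°C for at least 16 hours.
2. Rehydrate them. If pigment interferes, bleach for 10–15 minutes in 3% H2O2 with 0.5% KOH. Permeabilize with proteinase K.
3. Block for one hour in PBS with 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.
4. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C.
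5. Develop pHH3 with an HRP-conjugated secondary and fluorescent tyramide. Use a fluorescent secondary at 1:500 for Vasa, and counterstain with DAPI.
6. Image each entire gonad in steps of 5 µm or less, counting each cell once.
7. Call a Vasa-positive cell positive when pHH3 fills its nucleus. Requiring metaphase or anaphase figures would lose these prophase cells.
8. Divide positive germ cells by all germ cells in that gonad and multiply by 100.

Beforehand, titrate digestion, primary antibody and tyramide time on spare wild types against a no-primary control, then keep them unchanged.

The result is a relative index that may include G2 cells. It neither gives a division rate nor compares with somatic EdU percentages. Confirm trends by counting germ cells every other day from 8 to 14 dpf, allowing counts to trail by about two days, and assess death with cleaved caspase 3 or TUNEL.

Not every laboratory finds this EdU failure, and other doses or routes need separate validation. Check your own series: a population that grows without labeling has been missed by the assay.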